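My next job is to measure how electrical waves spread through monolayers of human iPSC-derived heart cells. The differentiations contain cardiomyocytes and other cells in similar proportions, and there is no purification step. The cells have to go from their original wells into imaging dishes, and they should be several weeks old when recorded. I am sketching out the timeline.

Most people would mature the cells first and transfer them near the end, to limit overgrowth. Yet past roughly day 20, these mixed cultures can re-form as poorly coupled islands, giving slow, broken waves that resemble disease. So I will transfer every group on the same day within days 12-18, once they beat together, and do all remaining ageing in the imaging dishes. Mapping must wait at least 10 days. Since evidence for the boundary is thin, I will check transfers on days 14, 18 and 24 at one recording age.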